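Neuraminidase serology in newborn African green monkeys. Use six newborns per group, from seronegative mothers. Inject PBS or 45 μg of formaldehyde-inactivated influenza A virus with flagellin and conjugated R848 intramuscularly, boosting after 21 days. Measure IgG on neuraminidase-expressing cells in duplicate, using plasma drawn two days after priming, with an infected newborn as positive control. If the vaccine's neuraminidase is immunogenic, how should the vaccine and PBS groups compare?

The comparison depends on how much antibody can exist when the blood is drawn. These newborns have no maternal influenza antibody and no immune memory, so any specific IgG must come from naive B cells that meet antigen, obtain T cell help, divide, switch class and become secreting cells. That takes roughly a week to become detectable, and often longer in newborns. Flagellin and R848 can strengthen the response, but cannot compress it into two days. Adjuvant-driven polyclonal activation is also unlikely to raise binding appreciably by then, and any such background would appear on cells lacking neuraminidase.

If sampling is moved later, a second concern is that neuraminidase responses might lag behind those to the more abundant haemagglutinin, making even ten days after the boost too early. However, that is 31 days after priming, and missing the response would require a delay of weeks. Subdominance is more likely to lower the titre than to postpone it that far.

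With plasma drawn two days after priming, the vaccine and PBS groups should be indistinguishable, both at background, even if the neuraminidase is immunogenic. Convalescent plasma from the infected newborn would show that the assay works, but would not make this negative result informative. The day 2 sample should be treated as a baseline, with further draws around days 10 and 21 after priming and about ten days after the boost. Vaccinated animals should then exceed PBS controls, most clearly after boosting.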